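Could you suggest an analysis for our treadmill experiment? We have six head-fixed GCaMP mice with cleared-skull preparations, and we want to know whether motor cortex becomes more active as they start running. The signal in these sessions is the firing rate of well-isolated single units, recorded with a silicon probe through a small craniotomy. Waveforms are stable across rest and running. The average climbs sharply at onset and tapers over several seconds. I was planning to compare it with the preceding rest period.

What matters here is that your signal consists of electrically recorded spikes. A sharp rise and slow fall would need more scrutiny if you had measured widefield fluorescence through those skulls. Changes in light absorption by blood can create that shape without any calcium indicator and may survive 405 nm correction, which is why such imaging needs matched GFP mice. Your measurement does not depend on light passing through blood, so your planned comparison is sound.

Detect onsets from treadmill speed, keeping those preceded by a few seconds of stillness. For each unit, count spikes in bins of about 50 ms around onset, and divide by the bin width and number of bouts to obtain a rate. Subtract that unit's resting rate, then summarize the change in early and late windows chosen beforehand. Obtain confidence intervals by resampling mice and then units within mice.

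Your stable waveforms address the usual worry about probe movement. If the early interval lies above zero, report that motor cortex firing increases when running begins.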